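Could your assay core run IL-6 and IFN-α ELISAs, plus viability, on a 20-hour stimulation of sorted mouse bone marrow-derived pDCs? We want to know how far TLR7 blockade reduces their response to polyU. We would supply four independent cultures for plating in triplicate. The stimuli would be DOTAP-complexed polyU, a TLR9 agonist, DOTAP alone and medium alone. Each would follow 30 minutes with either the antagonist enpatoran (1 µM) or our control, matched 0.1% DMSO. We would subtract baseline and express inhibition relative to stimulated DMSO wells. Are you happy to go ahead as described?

A large fall in IL-6 and IFN-α with enpatoran would look like TLR7 blockade, but dying cells or a general loss of secretion would give the same picture. Sorted pDCs are fragile over 20 hours, so that matters here. The viability measurement addresses the first possibility, and the TLR9 agonist addresses the second, since it also depends on functioning endosomes and MyD88 signalling. A polyU response that falls while the TLR9 response holds would be hard to blame on general suppression. Solvent is matched, and DOTAP alone, with and without drug, shows whether any of the inhibited response came from the carrier.

Enpatoran also inhibits TLR8, which could complicate attribution in human cells. In mouse pDCs, however, the response to polyU runs through TLR7, and mouse TLR8 responds poorly to such RNA, so this is not a serious competing explanation.

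Little or no inhibition could mean that the drug never adequately engaged the receptor. But enpatoran is active against mouse TLR7, 1 µM is well above its usual cellular inhibitory concentrations, and 30 minutes is a reasonable lead for a permeable small molecule. Transfected RNA might also signal through cytosolic sensors, although single-stranded polyU is a poor stimulus for these and sorting limits the contribution of other cell types. Failed delivery or unresponsive cultures would be evident in the stimulated DMSO wells, with the TLR9 arm distinguishing between them. Four independent cultures, with the triplicates serving as technical replicates, are a reasonable basis for estimating what should be a large effect.

Yes, we are happy to run both ELISAs and viability as described.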